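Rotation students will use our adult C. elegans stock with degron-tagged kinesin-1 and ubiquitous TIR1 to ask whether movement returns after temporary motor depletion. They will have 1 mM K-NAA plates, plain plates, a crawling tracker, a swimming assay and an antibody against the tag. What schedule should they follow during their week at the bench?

1. Score both crawling and swimming at auxin removal and 24 and 48 hours later, even if one starts out normal. Swimming can fail while crawling recovers.

2. Limit exposure to 10 hours, since longer pulses weaken protein recovery. Swimming can still become impaired.

3. Include age-matched untreated degron worms and pulsed TIR1-only worms, to reveal decline unrelated to induced depletion.

4. Blot at all three times, because plain plates do not guarantee restored protein. If a defect persists and the band is still faint, try a shorter pulse before judging it irreversible.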